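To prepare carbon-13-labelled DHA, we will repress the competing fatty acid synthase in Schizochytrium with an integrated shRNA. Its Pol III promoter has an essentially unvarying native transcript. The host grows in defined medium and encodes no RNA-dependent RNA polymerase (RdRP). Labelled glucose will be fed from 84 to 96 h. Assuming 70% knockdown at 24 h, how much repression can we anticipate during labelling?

The useful work here comes at the end of a long inhibition, and inhibited processes tend to creep back. Zebrafish larvae given fresh kinase inhibitor daily can regain the phosphorylation it initially blocked, possibly through feedback. Your promoter amounts to that daily dose. Relying on it would overstate late repression, and more costly label than budgeted could enter unwanted fatty acids.

Schizochytrium loses part of its shRNA knockdown as cultures age, perhaps because silencing goes unamplified without RdRP. Use the roughly 20% that an added RdRP restores at 96 h as a tentative correction. Subtracting 20 points, or dividing by 1.2, gives about 50–58%. Cost the labelling across 35–65%, and if that changes your order, first measure 96 h knockdown in an unlabelled run.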